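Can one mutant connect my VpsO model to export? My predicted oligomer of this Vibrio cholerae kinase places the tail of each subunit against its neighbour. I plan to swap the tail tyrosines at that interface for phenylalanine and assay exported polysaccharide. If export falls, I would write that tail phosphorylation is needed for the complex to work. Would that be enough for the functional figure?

No, because export can fall with those substitutions even though phosphorylation inhibits it. This happens in a known V. cholerae strain: certain tail phenylalanine mutants make less polysaccharide, while a dead kinase with an intact tail makes more.

Phenylalanine removes the hydroxyl as well as the chance of phosphorylation. Losing it might break a subunit contact and imitate phosphotyrosine, but that has not been shown, and ordinary damage to the tail could also explain a drop.

Build the figure around your parent, a Walker A lysine-to-alanine kinase, a phosphatase deletion and the combined mutant, all retaining their tyrosines. Quantify polysaccharide by immunoblotting a spotted dilution series. Include a VpsO blot, as protein levels shift, and a phosphotyrosine blot showing that signal in the phosphatase deletion disappears in the combined mutant. The parent's signal may be too faint for that purpose.

If the dead kinase raises export and overrides the phosphatase defect, draw phosphorylation as inhibitory. Put your interface mutant in a separate panel describing the effect of changing those residues.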